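Anyone mapping RNA cuts would naturally take a sequencing peak for the cut site. In Bacillus subtilis lacking RNase J1, however, libraries that capture only monophosphate ends miss hydroxyl ends until an unidentified activity trims off two nucleotides. The cut is then misplaced and its chemistry misread. A selective method can thus give an unfamiliar form a convincing but false identity.

**Worked case**

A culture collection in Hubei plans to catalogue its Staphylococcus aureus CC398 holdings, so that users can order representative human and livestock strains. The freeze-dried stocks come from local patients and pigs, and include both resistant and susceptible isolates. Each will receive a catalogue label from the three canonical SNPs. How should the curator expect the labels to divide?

These labels also come from a method that recognises one form, and whatever it cannot recognise will be filed under another heading. The classic Western livestock lineage is the capturable end, and "human" is the misleading peak. Provisionally expect most pig stocks to be labelled human, and users to receive animal strains as human controls.

No conversion like the trimming is involved, so there is no offset to correct. China simply has a separate animal-adapted clade, including pig MRSA, with "human" SNPs. Sequence the stocks and build a recombination-masked core-genome tree with Chinese animal and human genomes and international references. Add a third label, regional livestock, for members of that animal clade lacking a complete immune evasion cluster. Record tet(L), rather than tet(M), as supporting evidence.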